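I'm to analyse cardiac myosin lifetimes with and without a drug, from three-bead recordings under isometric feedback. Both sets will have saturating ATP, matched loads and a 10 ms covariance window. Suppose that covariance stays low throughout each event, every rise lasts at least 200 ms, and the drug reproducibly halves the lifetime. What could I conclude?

Small differences in ATP would be the obvious objection, but at saturation they hardly affect lifetime. I'm also relying on a stand-in for attachment, and a stand-in that blinks makes events look shorter. Feedback recordings can contain covariance spikes of a few milliseconds during binding, so more spikes could imitate faster release. I would then need to join events across gaps under 20 ms where motor-bead force stayed loaded.

But that explanation requires brief rises, and the shortest here is ten times that limit. These traces would have nothing to join. I'll fit as usual with a 20 ms dead time, and could conclude that the drug roughly doubles the detachment rate at these loads.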